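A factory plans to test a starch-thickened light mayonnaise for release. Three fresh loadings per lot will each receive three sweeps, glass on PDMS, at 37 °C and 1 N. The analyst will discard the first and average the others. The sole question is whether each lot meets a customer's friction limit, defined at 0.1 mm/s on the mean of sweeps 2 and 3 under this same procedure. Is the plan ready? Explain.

Model answer: The plan merges consecutive measurements of a material that testing can change. Such a summary blurs the stages it includes and says nothing of those it omits. Here friction may well fall after sweep 1, and proportionally more than it would in full-fat mayonnaise. Anyone using the later sweeps to compare the two intact products could therefore overrate the light one.

That error requires a conclusion about a state that the average fails to represent. This conclusion concerns a limit defined on the average itself. However high friction is in sweep 1, and however much sweeps 2 and 3 differ, the planned calculation gives exactly the quantity that decides acceptance.

The plan is ready. The analyst should drop sweep 1, average sweeps 2 and 3 at 0.1 mm/s over the three loadings, and report whether the lot meets the limit.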